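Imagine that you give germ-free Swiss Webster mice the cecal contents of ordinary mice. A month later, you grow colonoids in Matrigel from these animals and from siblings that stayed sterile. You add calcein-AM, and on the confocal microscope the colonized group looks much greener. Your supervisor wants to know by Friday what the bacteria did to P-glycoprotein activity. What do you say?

Say that they are greener, and that pumping could be higher, lower or unchanged. Calcein-AM is dark until an esterase cuts it, so you are watching a race between cleavage and export. Colonization can boost carboxylesterase expression far more than it boosts the pump. A cell can therefore gain P-glycoprotein and still get brighter. Now consider the geometry. These pumps face a sealed lumen, so even the exported dye stays in your picture.

Evidence for the esterase explanation is thin, and tissue differences can fade in culture. Check it by measuring initial cleavage rates per milligram of protein in your own lysates.

To answer your supervisor, grow each mouse's cells on permeable inserts, stain to confirm apical P-glycoprotein, and make sure the barrier holds. Use digoxin, which needs no activation, and follow it both ways, with and without tariquidar. Divide each linear transport rate by membrane area and initial donor concentration. Then divide the basolateral-to-apical value by its opposite. Tariquidar should pull that ratio toward one, and the efflux it removes is what you compare.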